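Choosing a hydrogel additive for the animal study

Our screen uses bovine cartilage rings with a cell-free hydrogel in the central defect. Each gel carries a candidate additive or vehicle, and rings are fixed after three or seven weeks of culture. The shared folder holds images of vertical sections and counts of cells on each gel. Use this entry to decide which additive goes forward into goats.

1. Grade each counted section's articular surface blind: 0 smooth, 1 lamina splendens (thin outer layer) lost, 2 moderately eroded, 3 completely lost. Eroding cartilage apparently releases cells, so counts alone can favor deteriorating cultures.
2. Average per ring, then compare additives overall and at similar grades and times. Without overlapping grades, attraction and release are inseparable.
3. Favor extra cells without extra erosion. Retain additives giving fewer cells and smoother surfaces, because they may protect cartilage.
4. Plot counts against grades across several animals before choosing, because reports conflict and grade matching is unvalidated.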